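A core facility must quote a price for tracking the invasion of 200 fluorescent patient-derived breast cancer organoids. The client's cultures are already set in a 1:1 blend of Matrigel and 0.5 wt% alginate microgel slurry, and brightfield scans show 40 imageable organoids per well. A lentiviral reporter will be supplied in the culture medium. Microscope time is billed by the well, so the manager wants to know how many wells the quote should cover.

An organoid becomes trackable only if vector reaches and transduces it. With probability p, each well supplies 40p, so the job requires 200/(40p) wells. Borrowing the near-zero p of set Matrigel, or inferring it from bulk alginate's fine mesh, inflates the quote more than tenfold. The microgel blend largely lifts the barrier to delivery, so take p as 0.8–0.9. That gives 5.6–6.3, or six to seven wells. Evidence for this range is narrow, so count positives in a pilot well and substitute that fraction before fixing the price.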